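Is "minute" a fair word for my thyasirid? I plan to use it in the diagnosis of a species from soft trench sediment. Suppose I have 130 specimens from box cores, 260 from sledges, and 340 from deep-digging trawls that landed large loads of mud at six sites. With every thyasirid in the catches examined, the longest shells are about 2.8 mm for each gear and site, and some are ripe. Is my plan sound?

Yes. A size ceiling is doubtful when it rests on cores and sledges alone, since these can gather hundreds of small trench thyasirids while missing larger, differently shaped ones. Ripeness would not rescue such a claim, because growth can continue after maturity. You, however, also have many specimens from deep-digging, large-volume hauls at six sites, and they stop at the same length. That is the evidence the word requires. List your gear and sieved depth, give the maximum as 2.8 mm, and call the species minute.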